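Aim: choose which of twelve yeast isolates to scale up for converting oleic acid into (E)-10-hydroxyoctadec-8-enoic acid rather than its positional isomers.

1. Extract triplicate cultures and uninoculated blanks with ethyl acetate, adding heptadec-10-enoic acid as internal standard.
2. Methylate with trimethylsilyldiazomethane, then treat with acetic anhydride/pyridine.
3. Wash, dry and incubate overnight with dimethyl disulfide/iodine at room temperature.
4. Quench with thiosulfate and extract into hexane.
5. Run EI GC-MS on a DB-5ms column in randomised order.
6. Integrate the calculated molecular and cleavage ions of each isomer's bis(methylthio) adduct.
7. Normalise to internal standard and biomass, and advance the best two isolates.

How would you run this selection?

Ethyl acetate should recover these hydroxy acids from suitably acidic broth, and trimethylsilyldiazomethane should methylate them without moving the double bond. Oleate autoxidation can produce the same allylic alcohols, but the uninoculated blanks provide a reasonable measure of that background. Dimethyl disulfide addition is also dependable for isolated double bonds, such as those in residual oleate and your internal standard.

The target differs because its oxygen at C10 sits directly beside the C8–C9 double bond. Acetylation makes it an allylic acetate, with a leaving group next to the site where iodine and dimethyl disulfide generate a reactive sulfonium intermediate. Loss or participation of acetate, substitution by methylthio and allylic transposition can then compete with simple addition. The calculated bis(methylthio) adduct may consequently be minor or absent. Worse, the 10-hydroxy-8-ene and 8-hydroxy-9-ene can pass through the same allylic cation, erasing the distinction you are selecting for.

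Heptadecenoate has no allylic oxygen, so it would react normally and give false reassurance. Integrating only the calculated ions would hide unexpected products, and a good producer could rank below an isolate making a better-behaved, non-allylic isomer.

I would make one change and take one precaution. Replace acetylation and disulfide addition with trimethylsilylation of the methyl esters. Cleavage beside the silyl ether should give a strong ion at m/z 271 for the target, against 241 for the 8-hydroxy-9-ene, 227 for the 9-hydroxy-10-ene and 285 for the 11-hydroxy-9-ene. Then, before screening, check retention and response with authentic or NMR-verified target, since these fragments do not establish E geometry. Advance the best two isolates on normalised target yield and its share of the isomers. I am fairly confident that the original derivatisation risks a misleading ranking, although I am less sure which side products would dominate.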